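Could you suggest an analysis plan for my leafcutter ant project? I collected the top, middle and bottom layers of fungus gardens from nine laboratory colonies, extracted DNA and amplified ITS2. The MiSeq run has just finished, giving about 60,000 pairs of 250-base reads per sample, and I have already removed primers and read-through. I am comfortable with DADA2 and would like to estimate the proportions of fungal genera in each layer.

The usual plan sends ITS2 reads into DADA2 almost untrimmed, but that can erase even a dominant genus. Certain fungi yield reads whose quality collapses halfway along, and these fail filtering or merging. Relaxing maxEE leaves the bad tails obstructing the merge.

1. First run Trimmomatic on all libraries in paired-end mode with SLIDINGWINDOW:5:20, keeping intact pairs.
2. Filter with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then learn errors, denoise and merge.
3. Compare each sample's retention and genus counts against an untrimmed run. These settings are not proven optimal, so trim more gently if long amplicons vanish.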